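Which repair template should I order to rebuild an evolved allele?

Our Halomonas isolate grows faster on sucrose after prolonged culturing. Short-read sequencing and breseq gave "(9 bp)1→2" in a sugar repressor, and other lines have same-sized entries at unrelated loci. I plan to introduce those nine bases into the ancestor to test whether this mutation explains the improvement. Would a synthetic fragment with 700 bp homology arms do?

Hold the order, because you may be rebuilding an allele that never existed. Recurring 9 bp duplications suggest insertion sequences, which breseq can report solely by their duplicated target. Adding three codons might leave the repressor working even though the evolved gene is disrupted, so you could wrongly dismiss the mutation. First amplify the locus from both strains with unique flanking primers, allowing several kilobases of extension. If the evolved product is around 0.5–2 kb longer, sequence it and transfer that whole allele. Order your original fragment only if the copies prove adjacent.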